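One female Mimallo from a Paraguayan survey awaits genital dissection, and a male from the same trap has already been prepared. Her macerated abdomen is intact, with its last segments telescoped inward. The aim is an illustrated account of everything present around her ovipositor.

Setae apparently received from a male can lie unattached in pouches beside the papillae anales. Extension deforms those pouches and can eject most of the setae, so later pictures may understate what she carried.

The first photographs must therefore show her retracted, before brushing or flushing. Whatever leaves during slow extension is evidence, so save it by side and compare it with the male's deciduous setae. Loss shows up as a difference, so photograph the same views afterward. That also checks this reasoning, which rests on observations of a single moth.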